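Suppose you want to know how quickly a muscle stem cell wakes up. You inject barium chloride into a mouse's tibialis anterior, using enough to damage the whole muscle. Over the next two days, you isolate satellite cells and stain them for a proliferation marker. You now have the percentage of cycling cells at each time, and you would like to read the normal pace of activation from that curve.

Each point on that curve comes from two events: some cells survive the chemical, and some of those begin cycling. The volume you inject affects both. Flood the muscle with 50 µL of 1.2% solution, and most satellite cells are gone by 18 hours, while the rest divide late. Your percentages conceal the deaths and make the delay look natural. By about day four proliferation has caught up, which is why a perfectly good regeneration protocol can mislead you here.

So, for early questions, inject 10 µL of that solution, and still expect to lose around half. Count cells per muscle at 18 and 48 hours, and divide by the count from uninjured mice. Confirm the loss by staining sections for Pax7. Look along the muscle for areas you missed, and improve your aim before reaching for more liquid. Always show the counts next to the percentages.

Few volumes have been examined, and the length of the delay is uncertain, so test this starting dose in your own hands.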